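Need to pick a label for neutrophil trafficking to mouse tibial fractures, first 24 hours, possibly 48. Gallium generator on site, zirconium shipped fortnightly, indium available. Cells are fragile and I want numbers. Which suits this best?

I'd use indium-111, as oxine or tropolone, with gamma counting of the tibias for your numbers and SPECT if you have it. Its 2.8 day half-life covers 48 hours, neutrophil labeling is well established, and you can time it around surgery. Gallium-68, at 68 minutes, only covers the first three hours or so. Zirconium-89 released by dying neutrophils binds bone mineral, so it could mimic recruitment exactly where you are measuring.

Isolate marrow neutrophils by negative selection, allowing roughly one donor per recipient, and keep them at room temperature in calcium-free and magnesium-free buffer. Label with oxine for about 15 minutes without serum, since transferrin competes for the indium. Start near 0.1 MBq per million cells, wash gently at about 300 g, and inject around five million intravenously within the hour. If oxine upsets the cells, try tropolone, which works in plasma.

Pilot two or three activity levels against unlabeled cells, looking for viability above 90%, preserved chemotaxis and little CD62L shedding. Lung activity that persists beyond the first few hours suggests activated or damaged cells.

Take groups at about 4, 24 and 48 hours, starting with five or six mice each. Count equal lengths of fractured and opposite tibia, plus blood, lung, liver and spleen, against a standard of the injectate, and report %ID per segment because swelling distorts weights. The opposite tibia matters because neutrophils normally home to marrow. Add a few fractured mice given cell-free indium to estimate vascular leak.

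Bear in mind that the 48 hour signal shows where label accumulated, as most of the injected cells will have died. To measure recruitment on day two, inject fresh cells then. Flow cytometry with CD45.1 donors is the best check on live cell numbers.

Zirconium oxine becomes the better choice if you need serial images in each mouse and have only PET, or your SPECT proves too insensitive. In that case, add deferoxamine to your animal approval, 50 mg/kg intramuscularly 30 minutes before the cells and three times daily until the last scan, so that most released zirconium is excreted before it binds bone. Some background remains, so run free zirconium controls in fractured animals with and without it. Iron chelation may alter inflammation and healing, so also check label retention and compare recruitment by flow against unchelated mice.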